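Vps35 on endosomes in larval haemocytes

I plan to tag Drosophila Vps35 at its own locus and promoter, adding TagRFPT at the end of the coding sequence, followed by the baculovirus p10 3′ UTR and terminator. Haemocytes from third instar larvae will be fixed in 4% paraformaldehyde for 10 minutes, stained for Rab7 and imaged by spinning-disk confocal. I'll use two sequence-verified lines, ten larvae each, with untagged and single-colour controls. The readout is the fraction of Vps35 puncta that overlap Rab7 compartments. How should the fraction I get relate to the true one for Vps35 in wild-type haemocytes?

The part of your design to think about is the p10 3′ UTR. It was adopted in flies to boost protein output from transgenes, where native abundance was not the aim. Using it at an endogenous locus assumes that your readout depends neither on the original UTR nor on exact protein levels.

Losing the native UTR would matter most for a protein positioned by local translation, as in an oocyte or a long neuron. Haemocytes are small, and Vps35 diffuses through the cytosol, assembles with Vps26 and Vps29, and is recruited to endosomes by Rab7 and Snx3. Its address is set by protein interactions, so changing the message is unlikely to redirect it.

Increased abundance is more plausible, and your native promoter does not rule it out. To shift the fraction substantially, though, the excess would have to create a new class of puncta or remodel the endosomes. With its partners and membrane recruiters at native levels, surplus Vps35 is more likely to stay diffuse or be degraded. That could cost you some dim puncta, but the proportion of puncta overlapping Rab7 is much less sensitive to abundance than their intensity is.

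The fluorophore could also mislead if it accumulated in lysosomes, where red proteins can remain fluorescent. However, Vps35 cycles on the cytosolic face of the membrane and generally tolerates a C-terminal tag, so I would expect any lysosomal pool to be minor.

Your fraction should be a reasonable approximation of the wild-type value at the same resolution, with no strong bias in either direction. Expect substantial but incomplete overlap, often as patches on the rims of Rab7 compartments, with other puncta on earlier endosomes or carriers. Count those rim patches as associated, and avoid using brightness as a measure of native Vps35 abundance.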